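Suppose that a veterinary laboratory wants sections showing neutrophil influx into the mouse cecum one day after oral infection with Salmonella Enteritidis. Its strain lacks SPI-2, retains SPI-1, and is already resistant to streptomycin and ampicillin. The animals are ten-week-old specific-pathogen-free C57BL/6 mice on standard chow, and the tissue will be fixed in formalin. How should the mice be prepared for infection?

Begin by noticing that the job requires displacing a resident community, while its product is a host reaction. It is tempting to choose any treatment that lets the incoming organism grow. However, each treatment spares different residents, and the reaction may depend on that remainder even when the newcomer reaches the same density.

In the related serovar Typhimurium, intact SPI-1 does not guarantee early colitis. A SPI-2 mutant colonizes well after either streptomycin or ampicillin, but day-one fecal lipocalin-2, a marker of inflammation, is about a hundred times lower after streptomycin. The trigger is unknown, so the same behaviour in Enteritidis is only a suspicion. If it holds, the customary streptomycin could yield only mildly inflamed sections and the false impression that this strain is poor at recruiting neutrophils early.

The laboratory should therefore pilot ampicillin as its first candidate, alongside littermates given 25 mg streptomycin. The ampicillin dose is a single oral gavage of 20 mg sodium salt in 50 µL sterile water. Both groups receive 5 × 10^7 CFU 24 hours after pretreatment, with feces collected just beforehand to establish a low baseline. A day later, it should measure counts, lipocalin-2 and cecal histology, and adopt a regimen only if dense colonization comes with lipocalin-2 well above 200 ng/g and visible infiltration.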